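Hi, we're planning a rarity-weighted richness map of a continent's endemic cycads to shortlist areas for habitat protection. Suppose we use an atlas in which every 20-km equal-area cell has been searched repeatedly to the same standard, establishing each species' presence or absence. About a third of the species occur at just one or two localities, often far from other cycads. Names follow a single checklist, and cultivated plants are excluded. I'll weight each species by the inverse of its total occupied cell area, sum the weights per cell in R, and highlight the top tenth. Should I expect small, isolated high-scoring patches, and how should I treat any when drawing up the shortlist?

Let's start with what the weighting does. Each species contributes the same total score, divided among its occupied cells. Taking one cell as our unit of area, a species confined to one cell gives it a score of 1, while a species occupying a hundred cells gives each 0.01. A lone narrow endemic therefore outscores ten such widespread species together by a factor of ten. With a third of our species at one or two localities, often far from other cycads, we should expect small, isolated peaks.

Now we ask whether those cells could stand out for some other reason. In many atlases they might be the places where collectors happened to look, with unsearched neighbours making ranges seem tiny. Here every cell has been searched repeatedly to the same standard, so the surrounding absences are real. The single checklist prevents regional synonyms from masquerading as local endemics, garden plants are excluded, and equal-area cells remove any effect of latitude on cell size. Because the species are endemic to the continent, we are also not mistaking the edge of a large overseas range for rarity.

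The grid itself has some influence, since a population straddling a boundary splits its weight between two cells. But each still receives 0.5, as much as fifty of our widespread species would supply, so this is unlikely to erase a peak. We might also worry that a small patch is not worth protecting, but one cell covers 400 square kilometres, and isolation from other cycads does not show that a population is unviable. Reserve boundaries belong to the later site planning.

We can go ahead as planned and shortlist isolated patches in the top tenth on the same footing as larger clusters. There is little risk that they are artefacts, whereas smoothing or discarding them could remove a species' entire wild range from consideration.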